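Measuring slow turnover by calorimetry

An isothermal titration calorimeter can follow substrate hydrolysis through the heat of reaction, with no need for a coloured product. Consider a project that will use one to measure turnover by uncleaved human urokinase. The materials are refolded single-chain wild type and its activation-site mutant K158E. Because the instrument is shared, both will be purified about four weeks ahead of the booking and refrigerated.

Heat flow sums the work of every active molecule in the cell, so a little two-chain enzyme can outweigh a large excess of precursor. Four weeks at 4 °C without inhibitor makes the refolded wild type about ten times more active through self-activation. Even K158E, which resists plasmin, shows a slight increase in measured activity.

Keep both proteins in 10 mM benzamidine. Just before the session, exchange them into calorimetry buffer by size exclusion, since residual inhibitor depresses turnover, and measure at once. Interpret the result as a ceiling on precursor activity, because any two-chain enzyme elutes with the precursor.

Is this certain to keep the stocks unchanged? It is not. Benzamidine can be relied on to inhibit reversibly, and the column to remove it, but the degree of protection during storage is not established. Test it by measuring one batch fresh and after four weeks, inhibitor-free and at equal concentration, in several independent, blank-corrected runs normalised to a two-chain standard. If the increase exceeds the scatter, storage is inflating the rate, and the fresh value is the ceiling to quote.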